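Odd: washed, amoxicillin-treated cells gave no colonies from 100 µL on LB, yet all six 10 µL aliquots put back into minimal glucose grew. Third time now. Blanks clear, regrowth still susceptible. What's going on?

Most likely the survivors have damaged walls and can recover in their own liquid medium but not on LB plates. Either the abrupt nutrient shift or plating itself could be responsible. Six positive aliquots suggest at least ten or so viable cells per 100 µL, so three blank runs are not chance.

Split one washed sample across LB and minimal glucose, each as agar and liquid:

- Growth in both minimal formats implicates LB, so count on minimal agar after 48 to 72 hours, provided it matches liquid counts.
- Growth only in liquids suggests plating stress or drug carryover from the larger volume. Spike about 100 untreated cells into the plated sample, and add a wash if they fail too.

Meanwhile, count by most probable number in minimal glucose before and after treatment, diluting until some wells stay clear, and don't report the LB zeros as sterilisation. Validate plates for each growth condition, since unequal losses distort comparisons.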